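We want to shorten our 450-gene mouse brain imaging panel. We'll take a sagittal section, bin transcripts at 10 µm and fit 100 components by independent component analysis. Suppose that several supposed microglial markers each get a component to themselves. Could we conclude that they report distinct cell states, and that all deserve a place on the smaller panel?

Your inference treats a failure to vary together as independence, using very small samples. Yet when few events are counted per sample, even closely linked quantities may seldom appear side by side.

A 10 µm bin typically captures only part of a cell. Single-gene components are common at that width, probably because such fragments are so sparse. Your result could therefore make redundant markers seem distinct, and you would spend probes on states that don't exist.

Judge the markers at around 40 µm, where microglia still form a multigene signature despite sharing bins. Confirm that width by scanning from 10 to 90 µm and counting each component's contributors, the genes with loading z-scores of at least 3 in magnitude. Work safely above the size where single-contributor components proliferate. If your markers reunite there, don't count their earlier separation as evidence of distinct states.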